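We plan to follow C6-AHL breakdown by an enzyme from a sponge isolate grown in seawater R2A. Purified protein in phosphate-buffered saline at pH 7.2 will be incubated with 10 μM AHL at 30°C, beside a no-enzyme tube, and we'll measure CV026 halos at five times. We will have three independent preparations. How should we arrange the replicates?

Replication helps only if shrinking halos reflect the enzyme, since an assay of disappearance also counts losses due to the surrounding liquid. Your isolate's medium caught my eye: seawater R2A can eliminate this response by itself, making any culture seem active. The mechanism is unknown, but the medium does have to be there. Purification leaves it behind, so it never meets your AHL or your reporter.

Go ahead as planned. Treat each preparation as one replicate, and load duplicate wells for each time. Keep each sample on the same plate as its time-matched no-enzyme control, average the duplicates, and report the three time courses with their spread.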